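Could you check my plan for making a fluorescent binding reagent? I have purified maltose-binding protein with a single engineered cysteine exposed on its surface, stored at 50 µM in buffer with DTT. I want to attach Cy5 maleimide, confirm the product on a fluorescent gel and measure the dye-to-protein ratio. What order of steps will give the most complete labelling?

Remove the DTT and let the dye reach the cysteine before any other thiol reagent does. Desalt into thiol-free buffer at pH 7.0–7.5, immediately add about a tenfold molar excess of Cy5 maleimide, and leave it for 2 hours at room temperature in the dark. Quench the remaining dye with excess cysteine and desalt again. Check the gel, then calculate the ratio from absorbance, correcting for the dye's contribution at 280 nm.

Early blocking with N-ethylmaleimide (NEM) has a place when rabeprazole azide is used on purified DENR–MCTS1. Those target cysteines are bound to zinc and largely escape NEM while still taking the probe, and the band looks stronger and cleaner, though the difference hasn't been measured. For that complex, outside cells, one includes at least 1 mM NEM and checks it against a prompt quench, which could do as well.

Your target is a free surface thiol, and your dye uses the same chemistry as NEM. Early NEM would simply cap the site you want to label. Go ahead in the ordinary order, with dye first and the quench afterwards.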